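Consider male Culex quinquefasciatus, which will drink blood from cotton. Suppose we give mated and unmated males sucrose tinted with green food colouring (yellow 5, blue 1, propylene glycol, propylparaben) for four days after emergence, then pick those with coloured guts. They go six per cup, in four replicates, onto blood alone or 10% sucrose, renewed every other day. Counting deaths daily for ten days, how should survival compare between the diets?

Survival here depends mainly on how much usable fuel each male obtains. During the first four days, sucrose passes into the crop and then the midgut, and is either burned or stored as glycogen and fat. Selecting coloured guts means that both groups start with males known to have fed, carrying reserves sufficient for roughly a few days.

The colouring travels with that sugar, so the dyes, propylene glycol or propylparaben could conceivably contribute to later deaths. However, the dyes largely stay in the gut and are excreted, the additives are diluted, and intake stops at transfer. Both groups have the same exposure. To create a large dietary difference, the residue would have to be nearly harmless with sucrose yet lethal with blood, which is implausible at tinting concentrations. General toxicity would show in the sucrose cups.

After transfer, the sucrose males keep replenishing their reserves. Blood contains roughly 1 mg/ml glucose, against 100 mg/ml sugar in the control diet. Most of its nutritional value is protein, which males are poorly equipped to process. Much may pass through unused, while any that is digested brings a burden of haem and nitrogenous waste. Blood can also dry or spoil on the cotton between renewals, leaving food and water out of reach. That could hasten deaths, but would widen a gap already expected with fresh blood.

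Survival should therefore be much shorter on blood alone. As a rough estimate, most blood-fed males should die within two to five days, with few or none left at day ten, while most sucrose-fed males should still be alive. This should hold for both mated and unmated males, and the dye should not alter it. The result would show that blood cannot sustain males, although attributing the deaths to toxicity rather than starvation would need a water-only comparison.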